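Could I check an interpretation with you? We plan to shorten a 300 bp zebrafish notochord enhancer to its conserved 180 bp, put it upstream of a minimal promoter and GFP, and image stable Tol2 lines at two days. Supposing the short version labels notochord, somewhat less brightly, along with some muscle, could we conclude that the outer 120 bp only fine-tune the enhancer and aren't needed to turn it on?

You would be using a piece on its own to say what the whole requires. Regulatory DNA can hold activating and repressing elements close together, so an excised piece may be active under different controls from those governing it in place.

Your muscle signal would hint at this. The notochord might be just one of the tissues reached by a loosely active fragment, and "fine-tuning" could badly understate what the outer sequence does.

Removing flanks and replacing them at constant length can give opposite answers: the naked core expresses, yet the same core between altered flanks is completely off. That is known from a single nematode enhancer, without an established mechanism, so in fish it is a reason to check.

Alongside your truncation, delete each side separately, and make equal-length replacements of the left side, the right side and both. Record notochord and other tissues separately. If a replacement is dark, try an unrelated replacement sequence, and confirm the result in several independent lines with a transgenesis marker, beside the 300 bp control. Until then, write only that the isolated 180 bp drives weaker, broader expression that includes notochord.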